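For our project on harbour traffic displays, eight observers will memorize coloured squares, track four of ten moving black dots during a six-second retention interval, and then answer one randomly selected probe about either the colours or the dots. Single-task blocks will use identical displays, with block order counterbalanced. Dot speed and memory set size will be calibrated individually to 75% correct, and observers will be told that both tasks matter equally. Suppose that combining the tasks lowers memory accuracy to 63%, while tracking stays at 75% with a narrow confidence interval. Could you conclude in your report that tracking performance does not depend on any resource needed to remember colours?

The claim requires that tracking would be unaffected by losing any resource that colour memory uses. The first step is to check whether a tracking cost could have been detected. Accuracy of 75% is clear of ceiling and floor, and the narrow interval excludes a sizeable drop despite there being only eight observers. Identical displays rule out sensory differences between conditions, and counterbalancing handles practice and fatigue. Because the probe is unpredictable, observers cannot know which task is safe to neglect on a given trial.

The next step is to ask what else changes when the tasks are combined. Observers now have to choose how to divide their effort, and telling them that both tasks matter equally does not fix that division. Tracking invites protection, since a target lost for a moment is usually lost for good, whereas colours can fade with no obvious sign of failure.

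Suppose, then, that both tasks draw on a single pool, and that observers give tracking all it needs and leave the remainder for memory. Tracking stays at 75% while memory falls, exactly as in the proposed result. The fall is substantial: if the probe has two alternatives, moving from 75% to 63% removes about half of the margin above chance. Separate resources could also yield this pattern, for example if probe uncertainty or the demands of coordinating two tasks selectively harmed memory. The two accounts predict the same data, and a tighter interval around tracking cannot separate them.

Distinguishing them would require shifting priority, for instance with payoffs favouring memory, and seeing whether tracking falls as memory recovers. Without that, there is a serious risk of mistaking a protected task for an independent one, so the conclusion cannot be drawn. The report should say that, under equal-priority instructions, combining the tasks reduced colour memory by 12 percentage points with no detectable cost to tracking, a pattern compatible with a shared resource.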